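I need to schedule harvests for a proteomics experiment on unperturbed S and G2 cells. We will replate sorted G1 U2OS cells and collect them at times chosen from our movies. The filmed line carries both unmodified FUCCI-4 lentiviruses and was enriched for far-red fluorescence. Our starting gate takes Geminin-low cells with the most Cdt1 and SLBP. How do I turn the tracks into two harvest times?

First rebuild the line, deleting H1-Maroon1 before packaging. Its stable expression may slow U2OS cells, so your present tracks could describe a perturbed cycle. The evidence is sparse, so compare both lines' growth with parental cells. The remaining three reporters identify every phase you need.

Next, move your gate to Geminin-low cells with moderate SLBP and modest Cdt1. The brightest cells are frequently quiescent or senescent and would contaminate both harvests.

Then film the newly sorted cells, and harvest at the times after replating when the S and G2 fractions each peak.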